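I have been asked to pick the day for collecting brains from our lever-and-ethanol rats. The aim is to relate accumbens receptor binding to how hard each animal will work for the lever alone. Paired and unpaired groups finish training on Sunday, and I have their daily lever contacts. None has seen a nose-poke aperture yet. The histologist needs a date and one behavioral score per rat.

The natural first choice is to run one nose-poke test, before much extinction sets in, and collect tissue the next morning. But I could end up relating binding to a score taken before any preference had appeared, with no chance to retest. Conditioned reinforcement by an ethanol cue may show only in the second and third sessions, or only in the fourth, and sometimes just in sign-trackers. I need about four daily tests before collection.

On Sunday, I will identify the sign-trackers from their lever contacts.

On Monday, I will remove the port and install two apertures. I can let all rats explore briefly, without lever or ethanol, and use their counts to balance active sides. No best duration is known, so I would pilot one that lets poking decline without vanishing. This buys me no shortcut. Masking by exploration is unproven, gradual learning could also explain the delay, and habituated rats can still show nothing at first.

From Tuesday to Friday, I will test without ethanol. The first three active pokes each earn 2.5 seconds of lever, followed by a variable-ratio 2 schedule. Inactive pokes earn nothing. Sessions end 30 minutes after the first active poke, or at 60 minutes without one.

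My estimate is paired (active − inactive) minus unpaired (active − inactive). I will model group, aperture and session jointly, fixing comparisons beforehand, including sign-trackers versus other paired rats, and correcting for their number. For the histologist, I will commit now to each rat's mean difference over all four tests. I will attach daily counts, since averaging can dilute a passing preference, and examine binding correlations within groups.

The delay rests on one laboratory's work. Elsewhere, food cues commonly succeed in a single session with no habituation described, so our own daily curves must show whether it applies here. I will offer Saturday for collection.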